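A gene promoter can be covered by dozens of nanopore reads and still have gaps in its methylation map. Software discards uncertain calls, then drops sites with too few left. Certain sites are probably ambiguous in nearly every read, so the losses cluster.

Cell biologists meet something similar when they count mammary progenitors by the visible structures they grow in gel. Progenitors that make tiny clones leave wells looking empty. Both rules demand a sign that one class of real cases seldom gives.

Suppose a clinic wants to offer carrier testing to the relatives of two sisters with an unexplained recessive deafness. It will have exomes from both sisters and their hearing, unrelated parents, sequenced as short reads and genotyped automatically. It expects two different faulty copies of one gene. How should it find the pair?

The tempting rule, one variant detected in each parent, also demands a sign that real cases can lack. Software can miss a parent's variant, especially beside repetitive DNA. That parent is the empty-looking well: the variant is there, but the gene is discarded and the relatives get no test.

The clinic should instead list every gene, familiar or not, in which the sisters share at least two rare heterozygous coding or splice-region variants. Parental genotypes come afterward, to rank pairs and establish which copy carries what. Where a variant is reported in neither parent, someone should examine their raw reads before rejecting it, then confirm surviving pairs throughout the family by Sanger sequencing.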